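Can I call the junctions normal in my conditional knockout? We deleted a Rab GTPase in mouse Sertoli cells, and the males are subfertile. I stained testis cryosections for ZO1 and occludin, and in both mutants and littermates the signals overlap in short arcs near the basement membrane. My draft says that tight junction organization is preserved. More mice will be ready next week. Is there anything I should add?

**Best answer:** For now, write only that both proteins remain near the basement membrane. The junctions form a mesh parallel to the tubule wall, and your sections cut it edge-on. Even a badly fragmented mesh can give those overlapping arcs.

Next week, look at whole tubules from the surface. Tease them from a fresh, decapsulated testis, treat with 1 mg/ml collagenase for 5 minutes at room temperature, and wash. Fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. Wash, permeabilize, block, immunostain for ZO1 and WT1, and mount.

Take confocal stacks through the near wall's junctions and make maximum-intensity projections, leaving out the far wall because it can fill gaps. Does ZO1 trace connected cell borders or break into pieces? Sample several regions per mouse, since junctions change with stage. Littermate controls processed alongside must show a connected network, or you should suspect the preparation.

Sensitivity to mild defects is unknown, and continuous ZO1 does not prove sealing. Test that with a biotin tracer in separate testes.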